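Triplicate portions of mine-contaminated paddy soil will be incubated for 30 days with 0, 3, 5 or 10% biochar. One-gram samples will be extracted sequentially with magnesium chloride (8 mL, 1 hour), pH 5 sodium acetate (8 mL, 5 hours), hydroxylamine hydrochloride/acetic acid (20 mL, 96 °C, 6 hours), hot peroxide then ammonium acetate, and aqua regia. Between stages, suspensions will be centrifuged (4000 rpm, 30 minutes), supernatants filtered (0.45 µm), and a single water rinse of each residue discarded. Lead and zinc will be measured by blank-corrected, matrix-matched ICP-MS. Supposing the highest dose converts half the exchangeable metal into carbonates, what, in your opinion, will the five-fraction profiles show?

Your ICP-MS will measure the lead and zinc that each reagent leaves in solution, whatever their original form. Newly formed carbonates should largely survive magnesium chloride and dissolve in pH 5 acetate, so the converted metal should move from the first fraction to the second.

One concern is that alkaline biochar could neutralise the acetate and push carbonate metal into the third fraction. Assuming the usual 1 M reagent, 8 mL holds roughly 3 to 4 mmol of acetic acid, while 0.1 g of biochar probably supplies a few tenths of a milliequivalent of alkalinity at most. The buffer should cope comfortably.

Released metal, especially lead, could also readsorb onto char or iron oxides. However, concentrated acetate complexes lead and helps keep it dissolved. Some spillover into later fractions is plausible, but most of the released metal would have to be recaptured to hide the shift.

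Finally, the highest dose dilutes the soil by about a tenth, so even inert, clean biochar would lower every fraction by that much in mg/kg. This is too little to mimic a halving, but it could mask the gain in an already large carbonate pool. Express the profiles as percentages of recovered metal or per gram of original soil.

On that basis, I expect the exchangeable share of both metals to fall by about half at 10% biochar, with a roughly equal gain in percentage points in the carbonate fraction. For example, 10% exchangeable and 15% carbonate would become about 5% and 20%. The oxide, organic and residual shares should change little, and the lower doses will probably be intermediate. If little lead is exchangeable initially, its shift will look small. Metal sorbed onto biochar and released at pH 5 would give the same pattern, so the profile would be consistent with carbonate formation without identifying the mineral.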